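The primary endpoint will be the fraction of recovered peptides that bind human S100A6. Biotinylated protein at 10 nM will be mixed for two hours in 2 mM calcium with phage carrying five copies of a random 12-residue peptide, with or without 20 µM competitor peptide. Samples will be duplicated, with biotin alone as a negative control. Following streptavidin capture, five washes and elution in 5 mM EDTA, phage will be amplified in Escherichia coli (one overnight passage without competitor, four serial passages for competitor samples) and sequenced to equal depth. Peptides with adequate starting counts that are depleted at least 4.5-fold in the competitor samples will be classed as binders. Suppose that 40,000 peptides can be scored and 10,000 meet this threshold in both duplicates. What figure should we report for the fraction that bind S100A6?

The arithmetic gives 10,000/40,000, or 25%, but that measures binding only if competitor is the sole systematic difference between the samples. Here the competitor samples also receive three extra passages in E. coli. Displayed peptides affect phage assembly, secretion and infection, so clones grow at different rates. That bias would largely cancel with matched amplification, but here it compounds in one arm.

The required effect is modest. A clone growing at about 60% of the pool's average yield per passage falls to 0.6 cubed, or about 0.22, over three extra passages. It therefore reaches your 4.5-fold threshold without any competition at all. Differences of that size are quite plausible in overnight phage cultures, particularly as fast growers take over and push down everyone else's share. Transfer bottlenecks can add further losses, while true binders that grow well could be missed.

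Your controls do not remove this bias. Growth differences are largely properties of the clones, so they will recur in both duplicates. Equal sequencing depth does not restore the original proportions, and adequate starting counts only reduce sampling noise. The biotin control identifies background capture, but cannot correct for growth unless it is itself followed through both passage schedules. Five-copy display may also favour peptides that bind weakly in solution, although that is secondary to whether depletion reflects binding at all.

I would not report a binding fraction from these data. You can say that 25% of scored peptides were depleted, with competition and amplification confounded. That probably overstates binding, but the true fraction cannot be recovered from these counts. Repeat with identical amplification, ideally one passage for both arms, or sequence the eluates directly. If you saved the first-passage competitor samples, sequencing those may be enough. Passaging the no-competitor sample four times and comparing it with its own first passage would show how many false hits growth alone produces.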